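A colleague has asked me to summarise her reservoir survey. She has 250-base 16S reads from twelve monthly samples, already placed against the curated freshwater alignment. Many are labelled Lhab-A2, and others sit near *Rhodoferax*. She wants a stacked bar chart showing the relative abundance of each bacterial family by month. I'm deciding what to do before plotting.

Lhab-A2 catches my eye because it seems to mix *Limnohabitans* with *Polaromonas* relatives. That matters when separating close genera, where slight reference misalignment can change the answer and I would realign everything with the neighbouring genera included.

Her chart is by family, though. Both parts of Lhab-A2 count as Comamonadaceae, as does *Rhodoferax*, so moving reads among them cannot change a bar. I'll keep the existing assignments, sum the reads for each family, divide by each sample's total and plot the twelve months.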